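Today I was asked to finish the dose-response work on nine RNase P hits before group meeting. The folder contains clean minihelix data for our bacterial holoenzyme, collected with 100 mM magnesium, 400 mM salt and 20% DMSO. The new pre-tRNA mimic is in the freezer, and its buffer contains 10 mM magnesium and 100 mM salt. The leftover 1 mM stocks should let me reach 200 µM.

Those stocks would mean 20% DMSO again, which I expect to cripple cleavage this time. Although the salty, magnesium-rich minihelix reaction can take 30%, the mimic in its milder buffer may take only around 2%. That is a rough guide from few systems, so I will first compare initial rates at 0, 0.5, 1, 2, 5, 10 and 20%. If activity holds only through 2%, I need 10 mM stocks. My alternative is fresh solid at 2 mM in PEG 200, used at 10% once I have checked solubility and cleavage against solvent-free wells.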